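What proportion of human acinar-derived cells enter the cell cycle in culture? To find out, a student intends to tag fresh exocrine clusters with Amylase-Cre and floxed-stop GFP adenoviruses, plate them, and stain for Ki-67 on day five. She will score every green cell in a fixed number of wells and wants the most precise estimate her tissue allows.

Among N cells, a labelled fraction f supplies Nf scorable cells. If a proportion p are Ki-67-positive, the counting error is approximately √[p(1 − p)/(Nf)]. With N limited, precision depends on raising f.

Ordinary overnight transduction at 37°C gives a smaller f after warm plating than transduction at 4°C, which reaches about 0.3. The cause is still uncertain, but the formula needs only the gain.

She should therefore apply both viruses overnight at 4°C, at a multiplicity of 100 each, alongside a reporter-only leak control, then wash, plate directly, and stain after five days at 37°C.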